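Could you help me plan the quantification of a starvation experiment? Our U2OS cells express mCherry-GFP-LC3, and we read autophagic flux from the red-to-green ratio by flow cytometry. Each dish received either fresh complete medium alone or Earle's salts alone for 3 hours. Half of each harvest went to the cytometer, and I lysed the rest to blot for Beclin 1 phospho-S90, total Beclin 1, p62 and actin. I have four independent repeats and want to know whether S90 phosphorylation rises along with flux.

You can compare starved with fed cells directly. The fed reference becomes a problem when flux is measured with bafilomycin A1, because 100 nM for 3 hours raises phospho-S90 by itself, probably through reactive oxygen species. Your flux readout comes from a reporter, and your dishes received only medium or salts. Your fed cells therefore provide a proper baseline.

1. Choose exposures in the linear range and subtract local background. Keep the fed and starved samples from each repeat on the same membrane, so that differences in transfer do not masquerade as biology.

2. Divide phospho-S90 by total Beclin 1 in every lane, and call the result P. This separates a change in phosphorylation from a change in the amount of protein.

3. Compute P(starved)/P(fed) within each repeat. This is your main result. Basal phosphorylation is usually low, so if the fed band cannot be distinguished from background, show the normalized signals and avoid quoting an unstable fold change.

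4. Plot all four ratios. Calculate the mean and confidence interval of their logarithms, then convert back to fold changes.

5. Gate the cytometry data on intact, single, reporter-positive cells, using the same gates throughout. Compare the median red-to-green ratio between media within each repeat. A rise indicates greater delivery to lysosomes, where acidity quenches GFP.

6. Normalize p62 to actin as a cross-check. A fall supports increased degradation, although p62 also depends on synthesis and may change only modestly in 3 hours.

7. Present phosphorylation and flux side by side. If both rise consistently, conclude that starvation increases both in these cells. Showing that one causes the other would take a separate experiment.

You need no antioxidant control or baseline correction for this analysis.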